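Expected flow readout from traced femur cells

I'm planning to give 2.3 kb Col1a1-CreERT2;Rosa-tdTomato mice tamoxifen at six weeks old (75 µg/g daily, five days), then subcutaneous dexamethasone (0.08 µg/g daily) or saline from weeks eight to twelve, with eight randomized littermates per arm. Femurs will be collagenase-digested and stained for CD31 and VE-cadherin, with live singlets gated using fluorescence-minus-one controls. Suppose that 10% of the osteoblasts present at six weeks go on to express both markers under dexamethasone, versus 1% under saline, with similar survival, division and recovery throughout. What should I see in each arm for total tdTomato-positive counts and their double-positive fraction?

Tamoxifen permanently labels a share of the cells expressing the Col1a1 driver at six weeks. Because tdTomato is then expressed from Rosa26, those cells and their descendants stay red even if dexamethasone suppresses Col1a1 or they lose osteoblast identity. Acquiring CD31 and VE-cadherin therefore moves a cell within the red population without adding to it. Steroid-induced osteoblast loss could ordinarily change the totals, but similar survival, division and recovery are assumed here.

One possible distortion is dilution by labelled osteocytes. To halve the measured fraction, nonconverting osteocytes would have to supply half of the recovered red cells. Ordinary collagenase digestion releases them poorly from mineralized matrix, so a modest reduction is more plausible, and it would affect both arms alike and preserve their ratio.

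Another is that endothelial cells or their fragments could remain attached to red cells and register as double-positive events, which fluorescence-minus-one controls would not identify. Singlet gating removes most whole-cell pairs, however, and even a residual background of one percentage point would give roughly 11% versus 2%. That would compress the fold difference while leaving the separation clear. Hiding the effect would take a large, variable background, and nothing described suggests one.

Total tdTomato-positive counts should therefore be similar in the two arms, with about 10% double-positive under dexamethasone and about 1% under saline. The absolute yield depends on labelling and digestion efficiency and cannot be derived from these details. For every 10,000 red cells recovered, the expectation is roughly 1,000 versus 100 double-positive cells, with a matching decrease in the remaining red cells under dexamethasone.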